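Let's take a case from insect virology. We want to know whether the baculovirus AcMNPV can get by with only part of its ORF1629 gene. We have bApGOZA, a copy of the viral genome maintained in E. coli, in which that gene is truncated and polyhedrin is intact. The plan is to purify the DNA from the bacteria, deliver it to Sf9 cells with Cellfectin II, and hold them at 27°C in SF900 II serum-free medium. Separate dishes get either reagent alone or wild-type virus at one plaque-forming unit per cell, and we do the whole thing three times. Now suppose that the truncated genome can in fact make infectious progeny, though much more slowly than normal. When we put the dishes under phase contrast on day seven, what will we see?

Your visible marker is polyhedrin, which is expressed very late in infection and gives bright, refractile occlusion bodies in the nucleus. Since that gene is intact, the bacmid can report its own progress, but the dishes start very differently. At one plaque-forming unit per cell, roughly 63% of cells are infected immediately and the rest soon follow, whereas a large bacmid usually reaches only a minority by transfection. Fewer positive cells would therefore be expected even with a healthy genome, so the gap won't measure how much the truncation slows it.

A transfected cell can also replicate the DNA and make polyhedra without releasing infectious virus, and the reagent-only dish doesn't control for that. This matters for interpreting isolated positive cells. Under your supposition, though, a week should allow some secondary infection, adding neighbouring positives and a count that rises with time.

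Stray wild-type virus could mimic that spread, since even a little would amplify over seven days. But DNA purified from E. coli is an unlikely source, and Sf9 cells offer no intact ORF1629 for repair. Contaminated cells or medium should show up in the reagent-only dishes, and accidental transfer would have to recur in all three experiments. I think that is unlikely, and PCR across the truncation would check it.

On day seven, I expect a minority of bacmid-treated cells, scattered singly and in small clusters, to have swollen nuclei containing polyhedra, among many healthy cells that have kept dividing. The wild-type dishes should show polyhedra in nearly all remaining cells, with extensive detachment, lysis and free occlusion bodies. Reagent-only dishes should be dense and free of polyhedra. To establish that the bacmid made infectious progeny, transfer its clarified supernatant to fresh cells and allow plenty of time for polyhedra to reappear.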